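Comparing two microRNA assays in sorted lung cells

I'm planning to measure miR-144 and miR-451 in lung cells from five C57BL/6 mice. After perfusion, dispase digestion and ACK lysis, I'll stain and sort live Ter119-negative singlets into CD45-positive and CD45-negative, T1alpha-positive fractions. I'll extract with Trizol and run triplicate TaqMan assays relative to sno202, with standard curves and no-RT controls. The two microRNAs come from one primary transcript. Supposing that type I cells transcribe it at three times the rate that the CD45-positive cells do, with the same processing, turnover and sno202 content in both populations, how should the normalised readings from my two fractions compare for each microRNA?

Both microRNAs should read about three times higher in the T1alpha-positive fraction than in the CD45-positive fraction. With equal processing and turnover, steady-state abundance follows transcription, and equal sno202 content preserves that ratio after normalisation. At near-perfect amplification efficiency, this corresponds to a normalised Ct about 1.6 cycles lower.

The thing that could upset this is red cell carryover. Erythroid cells are very rich in both microRNAs, and mature ones contribute almost no sno202, so even modest contamination could inflate a reading, particularly in a CD45-negative fraction. To get there in your preparation, however, a red cell would have to remain after perfusion, survive ACK lysis, escape the Ter119 exclusion and then sort as a T1alpha-positive singlet. Nucleated precursors resist lysis better, but they are scarce in healthy adult lung, and the stages rich in these microRNAs carry Ter119. A red cell stuck to an epithelial cell would also bring its Ter119 signal with it and be rejected. Together, these steps should leave too little erythroid material to account for a threefold difference or to erase one.

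The straightforward prediction therefore holds. Expect a type I to CD45-positive ratio of roughly 3 for miR-144 and roughly 3 for miR-451, calculated within each mouse and then summarised across the five. The two microRNAs need not match each other in absolute amount, because they mature differently, but their fold differences between fractions should agree.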